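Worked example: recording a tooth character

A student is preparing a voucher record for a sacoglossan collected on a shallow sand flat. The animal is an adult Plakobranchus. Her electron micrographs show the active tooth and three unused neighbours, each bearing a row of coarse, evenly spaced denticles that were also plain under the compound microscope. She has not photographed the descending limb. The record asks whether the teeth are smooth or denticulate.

She should enter "denticulate" and cite the teeth photographed. A few teeth can mislead when denticles are fine, as in some Elysia, where an apparently smooth radula may carry denticulate teeth elsewhere and both limbs need surveying by electron microscopy. Her specimen has the coarse, regular denticles of Plakobranchus, which are easy to resolve and already clearly seen. Further images could not overturn the observation that this animal produces them. A representative micrograph, labelled with tooth position and a scale bar, completes the record.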